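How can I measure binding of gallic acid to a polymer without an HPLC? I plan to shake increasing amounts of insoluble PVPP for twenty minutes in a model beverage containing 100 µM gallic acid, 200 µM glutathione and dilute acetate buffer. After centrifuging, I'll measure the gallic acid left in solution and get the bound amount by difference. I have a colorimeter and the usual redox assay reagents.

Best answer: Your experiment removes the analyte while potentially leaving a reactive companion behind. Where a companion influences the colour reaction, the signal per mole shifts as their ratio shifts, and a calibration with pure analyte stops applying.

As PVPP takes up gallic acid, the glutathione-to-phenol ratio is likely to climb. Plain FRAP would overstate the free gallic acid, proportionally most in the depleted tubes, so the polymer would look like a poorer binder than it is. You might even calculate negative binding.

Your starting 2:1 ratio is already enough to nearly double the reading, despite the thiol's slight response alone, and other pairs get close to fivefold. Don't subtract a theoretical recycling term, because that mechanism is unconfirmed and usually accounts for too little of the bias.

You can use FRAP if you first mask each separated supernatant with mercury(II) acetate, about 2.5 moles per mole of thiol. That means 0.5 µmol per mL if all your glutathione remains. More causes turbidity, and mercury is highly toxic, so arrange hazardous-waste disposal. Before running the series, verify that the blank doesn't move and that masked, polymer-free beverage reads within about 10% of 100 µM gallic acid.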